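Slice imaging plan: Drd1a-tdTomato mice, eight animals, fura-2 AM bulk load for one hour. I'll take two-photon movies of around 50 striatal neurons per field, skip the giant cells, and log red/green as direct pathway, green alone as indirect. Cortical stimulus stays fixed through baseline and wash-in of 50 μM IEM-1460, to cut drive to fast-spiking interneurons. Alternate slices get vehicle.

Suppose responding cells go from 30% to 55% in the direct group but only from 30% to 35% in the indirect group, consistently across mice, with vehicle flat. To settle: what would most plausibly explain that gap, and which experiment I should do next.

The flat vehicle series makes drift an unlikely explanation, so I would first ask whether the green-only group is hiding a real increase. Skipping giant cells removes cholinergic interneurons but leaves smaller ones, including the fast-spiking cells that the drug should silence. However, those make up roughly 1% of striatal neurons, or a few percent of your green-only group. To reduce a true 25-point rise to five, they would need to be about 16% of that group, even if every one responded at baseline and then stopped. Contamination could trim the increase, but is unlikely to create this gap. Unlabelled direct-pathway cells would narrow it.

The other consideration is that the responding fraction measures threshold crossing. Equal losses of inhibition could recruit more direct-pathway cells if more of them sit just below threshold. Matching 30% baselines don't exclude this, but about five times as many would have to lie within reach of firing. Indirect-pathway neurons are generally the more excitable type and are far from a ceiling here, so I would rank this explanation second.

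The most plausible reading is that fast-spiking interneurons exert stronger feedforward inhibition on direct-pathway neurons under your stimulus, so weakening their drive releases more of those cells. Next, I would make paired whole-cell recordings from a fast-spiking interneuron to neighbouring tdTomato-positive and tdTomato-negative projection neurons at matched distances. A green interneuron label would help you find them, and firing properties would confirm each cell's identity. Compare connection probability and unitary IPSC amplitude. I would expect more frequent or stronger connections onto direct-pathway cells. If those prove equal, compare cortically evoked excitation, inhibition and distance from spike threshold in both types before and after IEM-1460.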